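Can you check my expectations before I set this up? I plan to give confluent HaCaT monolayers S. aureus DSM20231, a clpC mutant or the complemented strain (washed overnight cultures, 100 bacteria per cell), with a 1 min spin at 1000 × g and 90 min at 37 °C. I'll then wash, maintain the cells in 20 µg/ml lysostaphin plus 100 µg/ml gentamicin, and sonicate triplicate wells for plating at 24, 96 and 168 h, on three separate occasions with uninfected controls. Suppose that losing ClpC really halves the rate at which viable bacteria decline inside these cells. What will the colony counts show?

Lysostaphin and gentamicin kill extracellular bacteria, so your colonies will represent the surviving intracellular population. Give the wells the usual thorough rinse before sonication so that released bacteria do not meet residual drug.

You have no count immediately after uptake, so I would ask whether unequal invasion could obscure the effect. It could raise or lower a strain's whole curve, but a constant starting factor cancels when you divide later counts by that strain's 24-hour value. Your three harvests therefore let you compare rates of decline without assuming equal entry.

For an approximately exponential decline, halving the rate halves the slope of log counts against time. The mutant's surviving fraction is then the square root of the wild type's. As an illustration, if the wild type falls to 10% of its 24-hour count at 96 hours and 1% at 168 hours, the mutant will retain about 32% and 10%. Its relative advantage grows from roughly threefold to tenfold. The actual gap depends on how fast the wild type disappears, and the curves may flatten late. Compare slopes using the three occasions as your independent replicates, averaging the triplicate wells.

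You should see counts fall for all three strains, with the mutant declining about half as steeply on a log plot and holding an increasing advantage at 96 and 168 hours. The complemented strain should track the wild type, and uninfected wells should give no colonies.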